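If you study hearts, you'd assume that new smooth muscle actin between the muscle cells means activated fibroblasts. In mammals, that serves well. But block regeneration in a surgically injured zebrafish heart, and the extra positive cells lack a fibroblast reporter. You'd blame the wrong population.

Water engineers face something similar. Their Legiolert test counts cloudy wells as Legionella pneumophila, yet other bacteria living in a tap can cloud them too, creating a convincing hot spot. In both cases, a familiar signal has an unfamiliar owner.

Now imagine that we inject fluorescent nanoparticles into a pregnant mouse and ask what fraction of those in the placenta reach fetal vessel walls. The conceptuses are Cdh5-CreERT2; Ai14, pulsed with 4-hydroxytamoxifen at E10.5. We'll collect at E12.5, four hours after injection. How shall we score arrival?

Our familiar signal is tdTomato, and its other owner is trophoblast. Score particles in red cells, and you'll claim delivery for particles that never crossed the barrier.

That's because this pulse marks more than endothelium and most blood progenitors. It marks sinusoidal giant cells and syncytiotrophoblast I, right beside maternal blood, probably because they express Cdh5. Layer II stays dark.

So stain both layers, MCT1 for the first and MCT4 for the second, and use a confocal. Count arrival only beyond the MCT4 band, in vessels confirmed by CD34 on the adjacent section.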